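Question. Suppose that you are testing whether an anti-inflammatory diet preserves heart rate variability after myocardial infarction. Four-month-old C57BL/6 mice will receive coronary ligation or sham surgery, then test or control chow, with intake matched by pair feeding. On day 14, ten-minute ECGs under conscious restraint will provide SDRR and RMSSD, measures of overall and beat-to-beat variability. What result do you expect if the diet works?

Model answer. Unequal food intake is the obvious concern, but pair feeding controls it.

More troubling is that protection can only be seen if untreated subjects get measurably worse. When a readout starts near its lowest attainable value, injury hardly moves it, and a treatment has no visible loss to prevent.

Restrained C57BL/6 mice already have fast, regular heartbeats, probably because sympathetic drive predominates. Even large infarcts can leave SDRR and RMSSD unchanged. All four groups may therefore look alike, and a useful diet could be dismissed. Laboratories report mixed results, so this prediction needs a local test.

The strain should be chosen for its variability under the intended restraint. C57BL/6 × 129 F1 hybrids can start three to four times higher and fall by 60–80% after infarction. Before any surgery, record ten-minute ECGs from hybrids and a few C57BL/6 mice, and adopt the hybrids if their variability is severalfold greater. Size the groups from that pilot's spread, assuming a smaller fall against shams, and allow for about half of the infarcted hybrids dying.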